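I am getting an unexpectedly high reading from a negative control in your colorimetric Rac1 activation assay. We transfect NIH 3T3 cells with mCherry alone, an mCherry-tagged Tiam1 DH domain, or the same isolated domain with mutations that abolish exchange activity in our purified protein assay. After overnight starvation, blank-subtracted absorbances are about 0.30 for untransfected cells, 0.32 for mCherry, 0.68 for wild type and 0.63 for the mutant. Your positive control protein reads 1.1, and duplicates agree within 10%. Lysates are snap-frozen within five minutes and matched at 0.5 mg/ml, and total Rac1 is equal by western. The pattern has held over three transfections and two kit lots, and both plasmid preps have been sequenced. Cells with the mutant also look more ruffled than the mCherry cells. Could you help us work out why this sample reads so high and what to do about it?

The high reading most likely reflects real Rac1 activation in your cells. Your baseline controls agree, the samples read below the positive control, and the ruffling is independent support. With the pattern holding across two lots, a kit or handling fault is unlikely.

The likeliest explanation is that the fragment activates Rac1 through endogenous GEFs, which your purified assay would miss. Myosin II can bind and inhibit Dbl-family GEFs through their DH domains, so even a dead domain may compete for myosin and free them. The evidence for this is mixed, so check it in your cells. Tiam1 DH is a weak enzyme without its adjoining PH domain, so much of your wild-type signal may arise the same way. Alternatively, the mutant may relieve a GEF's autoinhibition, or still bind Rac1 and shield it from GAPs or RhoGDI. Residual exchange activity in cells is less likely, given how closely it matches wild type.

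We suggest first transfecting both constructs at full, one-third and one-tenth doses, keeping total DNA constant and comparing expression by mCherry western. Separation at lower expression would point to an overexpression effect and give you a usable dose. Include a mutant with a disrupted Rac1-binding surface if you can. A return to about 0.3 would implicate Rac1 binding, provided myosin binding is intact, while a persistent signal would favour another partner.

To test displacement, immunoprecipitate endogenous Tiam1 with an antibody outside the DH region and blot for myosin IIB. Both fragments should reduce myosin per unit Tiam1 relative to mCherry. Also check whether blebbistatin (50 µM, 30 to 60 minutes) raises Rac1-GTP in mCherry cells. Then knock down endogenous Tiam1 for 48 to 72 hours with siRNA targeting outside the DH region. If that changes nothing, other freed GEFs may be responsible, and an mCherry pulldown with mass spectrometry could identify the fragment's partners.

For independent confirmation, run a PAK-PBD pulldown and Rac1 western on fresh lysate, with GDP-loaded and GTPγS-loaded controls. Blot for Cdc42 too, since it may also rise. Prepare extra dishes, as this typically needs 300 to 800 µg per sample. If the mutant is at baseline for Rac1 there, run its lysate in the plate assay without primary antibody to check for nonspecific signal.

Meanwhile, use mCherry alone as your negative control and report the mutant as a separate condition. For a cleaner test of catalysis, compare matched wild-type and mutant versions of DH-PH or the longer C1199 construct, still alongside mCherry, since these may also bind myosin. Rac1 knockdown will show you the assay's floor.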